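Why can something be disabled without the assay noticing? A piece of the protein Alix binds its viral partner, Gag, through two contacts. Break one by mutation, and the other still keeps the pair together in a binding test, which therefore reports nothing amiss.

Similarly, prolonged expression of a bacterial sodium channel nearly silences certain fruit fly neurons, while their branches can still show normal calcium responses, probably because slow depolarisations admit calcium without spikes. Each assay records a result that has more than one possible origin.

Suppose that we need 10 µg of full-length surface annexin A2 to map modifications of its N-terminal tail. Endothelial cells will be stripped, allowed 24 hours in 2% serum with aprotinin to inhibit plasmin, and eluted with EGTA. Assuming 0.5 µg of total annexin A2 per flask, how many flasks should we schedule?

The tempting answer, twenty, assumes that removing one cause of clipping ends it. Plasmin is equivalent to the mutated contact or the missing spikes, and any uninhibited protease to the mechanism that remains. Twenty flasks would supply the expected total, but too few tails.

In serum-containing endothelial cultures, a chymotrypsin-like activity, probably from the serum, can account for most of the 33 kDa form. Plasmin generates nearly the same size, and blocking either leaves cleavage by the other.

First run a pilot with 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin throughout recovery. Blot with a C-terminal antibody, expecting almost all the signal at 36 kDa. Remeasure the yield, because plasmin inhibitors increase release into the medium. If the pilot were to give 0.4 µg of intact protein per flask, schedule 25 flasks, all with both inhibitors.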